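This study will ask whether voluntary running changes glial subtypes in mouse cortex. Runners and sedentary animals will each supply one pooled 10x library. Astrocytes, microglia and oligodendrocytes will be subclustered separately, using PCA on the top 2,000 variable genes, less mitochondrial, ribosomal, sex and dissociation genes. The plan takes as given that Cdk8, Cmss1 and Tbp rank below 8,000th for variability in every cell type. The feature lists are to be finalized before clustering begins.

Feature selection will use the standard exclusions without additions.

A design with one library per condition would ordinarily prompt us to drop Cmss1 and Cdk8 as well. In mouse glia, these genes can run higher in one library across cell types, and the standard lists miss them. When they are selected as variable features, they can carry that difference into the principal components and distort the subclusters.

Here, both rank far outside the top 2,000 in all three cell types. PCA uses only the selected features, so neither gene will enter it. Excluding them would do no harm, but it would give the same input matrix, the same components and the same subclusters.

For each cell type, we will therefore normalize, select variable features, remove the four standard gene groups, run PCA, build the neighbor graph and cluster. All counts will be retained. Differences between runners and sedentary mice will be reported as descriptive, since each group has a single library. Clustering will proceed on the feature lists as proposed.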